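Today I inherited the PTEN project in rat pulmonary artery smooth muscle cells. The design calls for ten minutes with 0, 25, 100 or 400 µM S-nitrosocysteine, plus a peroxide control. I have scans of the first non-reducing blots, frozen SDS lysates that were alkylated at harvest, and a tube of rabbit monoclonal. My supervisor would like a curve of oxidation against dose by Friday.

My first thought is oxidized/(oxidized + reduced), but that requires the antibody to see both forms equally. After S-nitrosocysteine, the reduced band can fade with no matching oxidized band. Whatever goes undetected leaves both numerator and denominator, so I would underestimate oxidation however good the peroxide lane looked. I need to measure the lost signal and show that I can recover it.

1. I'll remove excess alkylator, then divide every lysate, including the untreated one, into three.
2. I'll add vehicle, 20 mM ascorbate or 20 mM DTT and incubate for 30 minutes at 25°C in the dark. Alongside, I'll confirm that the ascorbate works on a known S-nitrosothiol.
3. I'll quench in non-reducing sample buffer containing 100 mM maleimide and run matched aliquots on one gel.
4. I'll divide each reduced band by its lane's total-protein stain, calling the vehicle value R and the DTT value T. Summed PTEN is unsuitable for normalization because it can shrink with oxidation.
5. For Friday, I'll plot **percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**.
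6. If DTT recovery is complete, I'll add percent reversibly oxidized, 100 × (1 − R/T), which includes basal oxidation.

T should be flat across doses. A decline would make me suspect degradation, cell loss, irreversible oxidation or incomplete reduction. Recovery with DTT alone would support a disulfide, whereas recovery with ascorbate too would suggest an S-nitrosothiol.

The evidence for this signal loss is narrow, covering one rabbit monoclonal in rat smooth muscle. Epitope masking is inferred, and the cysteines are unmapped. My percentages won't be calibrated occupancies, and they will miss modifications that alter neither mobility nor detection. If our two bands resolve and add up to the DTT signal at every dose, I can keep the ordinary ratio.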